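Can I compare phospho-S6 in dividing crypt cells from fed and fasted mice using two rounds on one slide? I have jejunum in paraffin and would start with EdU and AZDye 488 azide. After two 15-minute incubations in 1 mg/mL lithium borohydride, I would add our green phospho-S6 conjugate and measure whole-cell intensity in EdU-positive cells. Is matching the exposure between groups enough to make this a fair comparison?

No, because both groups would have EdU light mixed into the phospho-S6 reading. Your bleach leaves AZDye 488-labeled EdU bright in mouse small intestine cut from paraffin. Although phospho-S6 is mainly cytoplasmic, a whole-cell outline takes in the nucleus too. A dividing cell with little signaling could therefore look active, particularly where the antibody signal is weak beside the EdU. If fasting changes EdU incorporation per cell, that could also be mistaken for a signaling change.

Ordinarily I would leave green to EdU from the click onward and buy the antibody in another color. That sacrifices one channel in each subsequent round. You can keep your present conjugate by reversing the rounds, though, since the click chemistry works on borohydride-treated sections.

Stain phospho-S6 and image both groups at matched settings. Give the slides 15 minutes in 1 mg/mL lithium borohydride, then inspect the same fields to establish that even the strongest staining has disappeared. Only then click and image EdU. Use that last image to select the dividing cells, and take their phospho-S6 values from the first.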